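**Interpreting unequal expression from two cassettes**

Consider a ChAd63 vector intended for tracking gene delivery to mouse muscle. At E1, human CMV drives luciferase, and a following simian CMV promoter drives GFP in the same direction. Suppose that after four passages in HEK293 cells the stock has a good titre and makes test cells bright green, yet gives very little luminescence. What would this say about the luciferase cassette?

Most people would blame weak expression and raise the dose. However, most of the particles may contain no luciferase gene. ChAd63 with these tandem promoters can lose the intervening gene almost completely within three passages, probably by recombination between promoters that share only about 61% identity. Neither titre nor GFP reveals this.

Examine the DNA first. Cut purified viral DNA and the parental plasmid with enzymes that release luciferase, and run them side by side. A faint gene fragment accompanied by new bands means rearrangement. Matching patterns exclude major loss. For dosing, use quantitative PCR:

Retained fraction = (luciferase/backbone in virus) ÷ (luciferase/backbone in plasmid).

If there is loss, sequence the junction. A hybrid promoter confirms promoter recombination, whereas other breakpoints warn that new promoters may not help.

Replace a deleted stock with two single-cassette vectors at a titrated ratio. If both reporters must reach the same cells, first try a research vector with human CMV followed by human EF1α, using different polyadenylation signals at E1 of Ad5. Digest that stock too before injecting it.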